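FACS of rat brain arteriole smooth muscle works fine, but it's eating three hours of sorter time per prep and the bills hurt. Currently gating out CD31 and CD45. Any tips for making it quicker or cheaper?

I'd deplete the CD31-positive and CD45-positive cells magnetically first, then use the sorter for a short cleanup. If your antibodies are both PE-conjugated, anti-PE beads will remove most of those cells, and any stragglers remain visible in one dump channel. Stain for 15 to 20 minutes at 4°C, wash, add beads for 15 minutes and run an LD or equivalent depletion column. Split one prep first to compare yield and purity, because smooth muscle still attached to endothelium will be lost.

Before buying anything, check your last file to see what the sorter spends its time on. If most events are myelin and debris, beads against those markers won't help much. Spin the homogenate through 15 to 18% dextran before digestion, or the digest through roughly 22% Percoll, and raise the trigger threshold cautiously, since debris below it can still end up in your tube.

If the event rate is simply low, concentrate the sample. Aim for about 5 million cells per mL, or the smallest practical volume, and a few thousand events per second on a 100 µm nozzle, keeping sort efficiency above 80%. If clogs are the problem, include DNase I in the digest and filter through 35 to 40 µm mesh immediately before loading. Saved templates, arriving fully stained and stopping once you have enough cells all trim the bill, and many facilities charge less for trained self-operators.

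For culture or routine qPCR, beads alone may be sufficient and would remove the sorter cost entirely. If you digest with Liberase TM and trypsin, try following depletion with FITC-labelled Griffonia lectin and anti-FITC beads, since this usual endothelial marker can bind smooth muscle instead in these rat digests. That varies between labs, so first confirm that lectin and CD31 stain separate populations. With either bead method, check a few preps on an analyser, and compare Myh11 and Cnn1 with Pecam1, Ptprc, Kcnj8 and Pdgfra, remembering that your current negative gate also admits pericytes and fibroblasts. For RNA-seq I'd keep the final sort with a viability dye, and use the same method throughout a study so that processing differences don't masquerade as biology.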